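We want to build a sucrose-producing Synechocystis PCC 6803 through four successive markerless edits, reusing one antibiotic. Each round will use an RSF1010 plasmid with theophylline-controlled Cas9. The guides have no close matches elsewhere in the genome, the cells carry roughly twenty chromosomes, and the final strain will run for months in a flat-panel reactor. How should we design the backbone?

Best answer: Off-target cutting is what most people would fear from repeated Cas9 exposure, but your guides make that a minor concern.

The harder demand is that one cassette be harmless when idle and thorough when active. Making it harmless by cutting its output tends to make it less thorough, especially where each cell holds many things to be changed.

For you, any surviving wild-type chromosome goes into the next round and could regain ground in the reactor. Low-expression PconII designs edit poorly, probably because Cas9 cannot deal with all twenty copies, so that cautious choice risks stalling the project four times over.

Combine vigorous transcription with tight control of translation. Use Ptrc, its own 5′ UTR, the constant region and riboswitch B ahead of untagged Cas9. B is a particular finding, as the weak switch C turns out to be leaky. In each round, select without inducer, plate on 0.25 mM theophylline, and confirm loss of the wild-type allele after 10–14 days.

To reuse your antibiotic, put MazF under PnrsB on the backbone, with an LVA tag to limit premature toxicity. The chromosome provides the regulators. Plate on nickel, expect 25–75% of colonies to be cured, and verify loss before introducing the next plasmid.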